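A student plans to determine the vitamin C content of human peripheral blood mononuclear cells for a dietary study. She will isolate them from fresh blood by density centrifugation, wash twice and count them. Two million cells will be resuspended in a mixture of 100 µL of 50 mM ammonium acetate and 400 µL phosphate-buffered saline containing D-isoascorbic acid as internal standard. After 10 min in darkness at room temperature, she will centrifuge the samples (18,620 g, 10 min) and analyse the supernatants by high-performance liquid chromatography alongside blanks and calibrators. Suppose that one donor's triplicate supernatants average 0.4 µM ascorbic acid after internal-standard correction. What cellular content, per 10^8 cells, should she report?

The arithmetic gives 0.4 µM × 0.5 mL = 0.2 nmol per two million cells, or 10 nmol per 10^8 cells. That equals cellular content only if the cells released their ascorbate, and nothing here lyses them. The mixture is 80% PBS and nearly isotonic, with no solvent, acid, detergent or freezing. Most ascorbate will therefore be discarded in the pellet. The internal standard, added outside the cells, cannot correct for this.

She should report no cellular content from these samples, because the figure mainly reflects leakage and is probably several-fold or more too low. She needs to repeat the extraction with cold metaphosphoric acid or acetonitrile to lyse the cells.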